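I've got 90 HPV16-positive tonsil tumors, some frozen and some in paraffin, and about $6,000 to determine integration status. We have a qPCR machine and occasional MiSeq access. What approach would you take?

I'd use HPV16 hybrid capture with pooled libraries on the MiSeq. It works on both frozen and paraffin tissue and shows the actual junctions. E2/E6 qPCR is cheaper, but tonsil tumors often retain episomes or integrate with E2 intact, so it would misclassify many.

At about $67 per tumor, this is tight and assumes you do the bench work and analysis. Allow roughly $2,700 for libraries, $1,400 for probes and capture reagents, and $1,500 for one run, leaving $400 for confirmation. Get quotes first, especially if you still need to extract DNA.

- Measure E6 and a single-copy human gene by qPCR, using amplicons under about 100 bp, to estimate viral load and identify poor blocks.
- Make dual-indexed libraries from 100 to 200 ng of DNA, with inserts around 200 bp. Half-volume reactions save money if they perform well on a few trial samples.
- Capture 12 to 16 libraries per pool with probes tiling the whole virus. Group them by viral load and tissue preservation so that high-copy tumors don't take all the reads.
- Sequence at 2 x 150, aiming for about 150,000 read pairs per tumor. Include SiHa and an HPV-negative control.
- Align to a combined human and HPV16 reference, require at least three independent fragments spanning a junction, and confirm a subset by PCR and Sanger sequencing. Identical junctions in different tumors suggest cross-contamination.

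Check enrichment of the first pool by qPCR before making the remaining libraries. Report negatives as "no integration detected," and call poorly covered samples indeterminate.

If the quotes come in too high, price a shared lane at a core facility, or sequence the best 60 or so tumors. You could also screen the frozen cases by qPCR with five 1 to 2 kb amplicons tiling E1 through L1, looking for any that drops relative to E6/E7. This catches breaks that a short E2 target misses, but paraffin DNA is too fragmented for it, and abundant episomes or tandem arrays can still hide integration. It is a cervical assay, so check it against some of your sequenced tumors first.

If your real question is whether the integrant is expressed, APOT, a 3' RACE assay for viral-human fusion transcripts, is inexpensive and more direct, but it needs good RNA and so suits only the frozen cases.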